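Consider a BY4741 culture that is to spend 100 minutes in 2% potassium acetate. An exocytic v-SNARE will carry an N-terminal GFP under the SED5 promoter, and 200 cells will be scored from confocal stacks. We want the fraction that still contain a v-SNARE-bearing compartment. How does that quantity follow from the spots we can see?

The usual approach counts GFP-Snc1 spots, which badly underestimates the answer. A spot appears only where a compartment concentrates the reporter above background. Thus, the fraction with spots equals the fraction with compartments multiplied by the probability of visible labelling. Equating the two fractions assumes that this probability is near one.

For GFP-Snc1 that assumption fails: it turns diffuse in nearly every starved cell, while matched GFP-Snc2, for unknown reasons, still brightly marks a few enlarged puncta. Therefore, tag Snc2, identify its puncta with Drs2-3xmCherry, and report the fraction of cells with visible Snc2 compartments.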